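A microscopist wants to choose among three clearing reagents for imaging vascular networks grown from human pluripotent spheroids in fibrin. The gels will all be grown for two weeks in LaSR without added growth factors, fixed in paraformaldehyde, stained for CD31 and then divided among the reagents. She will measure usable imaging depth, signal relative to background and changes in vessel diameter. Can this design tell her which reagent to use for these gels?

Work out where the culture medium enters the measurement.

1. An image results from two successive processes. Living cells build a network, and then preparation and optics turn that network into a picture.

2. Write the network as N(m, c), where m is the medium and c is any compound present during growth. A compound's effect is N(m, c) − N(m, vehicle), for whichever vessel measurement is of interest.

3. Matching vehicle values in two media fix only the second term. They say nothing about the first. This matters in practice: spheroids of one human line, if not more, form similar networks with or without VEGF and FGF2, yet early DAPT leaves no evident vessels with the factors and thinner, shorter vessels without. That is why compounds given to developing cultures should be screened in both media.

4. Now locate the clearing reagent, r. It arrives after fixation, when signaling and growth have stopped. It cannot enter N as c does. The measured image is instead I(r, N), the result of applying a reagent to a finished specimen.

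5. The comparison she needs is I(r1, N) − I(r2, N), and likewise for the third reagent. Growing all gels in one medium and allocating them at random gives each reagent comparable specimens. There is no living response for growth factors to modify, so a second medium would double the culture work without serving her question.

6. The remaining variation comes from things such as gel thickness, staining and batch. She should therefore spread each batch across all three reagents, use several gels per reagent, and keep acquisition settings comparable.

7. For each gel, she should record the depth at which vessels remain distinguishable and the ratio of signal to background. Dividing the diameter of a superficial vessel after clearing by its diameter beforehand gives the distortion.

She should use her single medium as planned and choose the reagent that images deepest with acceptable distortion.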